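Does a material keep only what we intend it to keep? In mapping protein-bound RNA, nitrocellulose is supposed to catch RNA crosslinked to protein and let the rest through. Some products also hold uncrosslinked RNA, by an unknown mechanism, so the bound signal is exaggerated.

In sampling salmon mucus, cotton is supposed to soak up fluid and surrender it in a centrifuge. Antibody and the immune protein C5 then read low, probably because the fibres bind them. Both cases point to unintended retention, which raises readings from the solid and lowers those from the liquid.

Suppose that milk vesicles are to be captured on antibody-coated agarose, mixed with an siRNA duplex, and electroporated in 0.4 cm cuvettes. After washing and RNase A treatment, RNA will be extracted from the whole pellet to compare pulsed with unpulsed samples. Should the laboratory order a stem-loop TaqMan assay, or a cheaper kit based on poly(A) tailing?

The choice depends on an earlier step, where dilute material meets an extensive surface whose weak contacts may retain it. The agarose stands where the membrane and cotton stood. As with the membrane, the solid is measured, so retained siRNA would inflate both samples and make a successful pulse look ineffective. Antibody-coated magnetic beads do this with miRNA mimic despite washing and RNase. For agarose and siRNA, it is a suspicion to test.

Order the stem-loop assay. The remedy on magnetic beads is to block with poly(A) RNA, which that assay tolerates, whereas a tailing kit would need a compatibility check. Give the vesicle-coated agarose 25 µg/mL poly(A) for five minutes before adding siRNA, and leave it in. Test vesicle-free agarose for retention, and compare blocked with unblocked unpulsed samples, where a useful block should lower the signal. Then try 0, 1 and 3 kV/cm, because the highest loads best in the magnetic-bead system. These cuvettes require 1,200 V for that field, so first test buffer alone for arcing.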